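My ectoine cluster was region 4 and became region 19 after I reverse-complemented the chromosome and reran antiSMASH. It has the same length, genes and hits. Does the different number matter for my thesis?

No, the number doesn't matter. antiSMASH numbers regions in order along the sequence, so reverse-complementing the chromosome makes it count from the other end. It is the same ectoine cluster.

Pick one orientation, ideally that of the assembly you deposit, and take all region numbers, coordinates and figures from that run, since the other regions will have been reordered too. In the thesis, identify the cluster by name and locus tags or coordinates, and give the antiSMASH version.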